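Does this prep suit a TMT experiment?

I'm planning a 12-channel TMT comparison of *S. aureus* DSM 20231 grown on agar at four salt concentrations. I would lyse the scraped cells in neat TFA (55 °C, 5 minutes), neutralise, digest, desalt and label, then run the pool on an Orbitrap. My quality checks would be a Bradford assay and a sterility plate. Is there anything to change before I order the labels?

What stands out is TFA on agar-grown DSM 20231. That pairing costs roughly two thirds of the peptide identifications available with bead-beating, even when the sterility plate is blank and the Bradford looks ordinary. Both of your checks would miss it.

Suspend the washed cells in buffered 8 M urea, unheated, and beat with 0.1 mm silica beads (three 45-second runs at 6.5 m/s, with 90-second pauses). Clear the lysate, digest on SP3 beads and desalt. Prepare all twelve samples that way, then label as planned.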